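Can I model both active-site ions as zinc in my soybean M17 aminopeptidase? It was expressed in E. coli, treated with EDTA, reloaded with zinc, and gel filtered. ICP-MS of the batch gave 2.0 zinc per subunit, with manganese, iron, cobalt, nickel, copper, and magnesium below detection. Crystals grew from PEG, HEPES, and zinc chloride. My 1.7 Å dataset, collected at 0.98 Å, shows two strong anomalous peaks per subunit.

A quick zinc assignment gets the element wrong when the protein brings along host manganese, which can withstand EDTA and still give anomalous peaks near 1 Å. Where that remains possible, you need X-ray fluorescence and data on both sides of the zinc edge to decide.

Your ICP-MS result removes that possibility. The batch you crystallized contains enough zinc to fill both sites and no detectable competing metal, and your drops supplied only more zinc. Go ahead and model two zincs with the data you have.

Place them on the anomalous peaks and refine with zinc scattering factors for your wavelength. Expect Zn–O distances of around 2.0–2.1 Å. Confirm that each ion's B-factor is close to those of its coordinating atoms and that the difference map is flat. If one site looks weaker, refine its occupancy independently.

Include the elemental analysis in your methods as support for the assignment. Describe the structure as the zinc-loaded enzyme, since it does not show which metal the protein uses in the plant.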